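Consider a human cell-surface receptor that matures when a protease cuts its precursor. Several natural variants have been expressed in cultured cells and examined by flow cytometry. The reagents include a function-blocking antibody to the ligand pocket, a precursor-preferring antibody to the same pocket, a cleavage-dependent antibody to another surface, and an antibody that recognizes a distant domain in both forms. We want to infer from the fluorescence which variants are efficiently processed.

The usual index divides blocking-antibody signal by precursor-antibody signal, but it fails if their shared pocket is shielded.

To see why, approximate each mock-subtracted signal as

S = kEa[fc + (1 − f)u] + noise.

Here k is detection gain, E is surface expression, a is epitope access, f is the cleaved fraction, and c and u describe binding to cleaved and uncleaved protein.

When a approaches zero at the pocket, both signals reduce to noise, however large E and f are. Functional inhibition, measured under different conditions, does not guarantee bright staining.

For an accessible distant marker, c ≈ u, so its signal M tracks E alone. Expression therefore cancels in two separate quantities:

P = S(cleavage-dependent)/M

Q = S(precursor-preferring)/M.

Retain variants with high P and low Q relative to cleaved and uncleaved controls. If both are low, withhold judgment. Because access remains in Q, check that an uncleavable counterpart raises Q at constant M.

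This reasoning comes from limited HIV-1 Env evidence, so verify it for your receptor by blotting surface protein.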